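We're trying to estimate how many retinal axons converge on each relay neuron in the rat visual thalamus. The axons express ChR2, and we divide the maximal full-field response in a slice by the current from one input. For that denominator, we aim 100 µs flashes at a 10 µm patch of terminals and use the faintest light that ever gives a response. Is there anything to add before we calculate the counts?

Check the denominator first. Terminals driven just past threshold may produce delayed, erratically timed currents as small as miniatures, which could inflate your counts two- to threefold. This is not established for your synapse, and results elsewhere conflict, so test it. Record 80–100 flashes at each of several increasing energies per site. Take the single-input current from the weakest setting at which success size and failure rate have flattened and latency is brief and consistent. Then verify isolation spatially at that setting: sliding the beam about 10 µm should abolish the response.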